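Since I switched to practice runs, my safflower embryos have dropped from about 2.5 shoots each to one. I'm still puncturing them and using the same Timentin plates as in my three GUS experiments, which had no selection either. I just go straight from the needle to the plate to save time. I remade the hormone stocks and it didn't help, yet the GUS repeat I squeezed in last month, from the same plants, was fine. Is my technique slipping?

I doubt it, since your GUS repeat worked with the same hands and plants. The likeliest cause is the shortcut. Going straight from needle to plate skips the Agrobacterium soak and any co-cultivation. Although inoculation often costs shoots, some embryos make considerably more after wounding and inoculation together than after either alone, and your safflower may be doing the same.

Which part helps is uncertain. The liquid may rehydrate the embryos or wash away wound exudates. Co-cultivation may give them a useful recovery period before Timentin. The bacteria could also stimulate the wounded tissue themselves, and some disarmed strains still release cytokinin.

To find out, puncture one batch and divide it three ways: straight to the plate, the full GUS routine with sterile infection medium, and the full routine with bacteria. Aim for 20 to 30 embryos each over several dishes, all with Timentin and no selection. Keep them moist while they wait, and score on your usual day.

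If the mock treatment restores about 2.5 shoots, practise that way from now on. If only the bacteria do, use your GUS or an empty-vector strain whenever the counts matter. Should all three recover, the embryos were probably drying out during handling.

There's no need to remake more stocks. The shortcut is still fine for needle practice, provided you expect about one shoot each. Plan real experiments from your GUS figures, and measure the yield again if you add selection.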